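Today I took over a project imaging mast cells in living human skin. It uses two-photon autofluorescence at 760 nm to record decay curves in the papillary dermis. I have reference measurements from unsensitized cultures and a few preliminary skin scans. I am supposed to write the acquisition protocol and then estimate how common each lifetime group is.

Above all, I must set exposure and detection threshold using the long-lifetime cells in skin. They are the brighter group in my cultures, but in dermis the short-lifetime cells emit around 2.5 to 2.7 times as much. Settings that barely capture the conspicuous cells would drop faint ones and skew my estimate.

To get suitable pilot counts, I need to seek out dim, round, granular cells in collagen gaps near capillary loops. I will compare the groups at the same depth, starting with amplitude-weighted lifetimes over 1,000 ps and under 800 ps. Shape and size matter too, since other immune cells share these lifetimes.

With power fixed at a safe level, my rule is new time = pilot time × photons required / binned photons from the dim group. I should allow almost three times what the bright cells need.

How will I know that is enough? I will reimage a few fields for longer, relax the threshold, and see whether the long-lifetime share goes up. The expected brightness gap rests on one instrument, so my own pilot gets the final say.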